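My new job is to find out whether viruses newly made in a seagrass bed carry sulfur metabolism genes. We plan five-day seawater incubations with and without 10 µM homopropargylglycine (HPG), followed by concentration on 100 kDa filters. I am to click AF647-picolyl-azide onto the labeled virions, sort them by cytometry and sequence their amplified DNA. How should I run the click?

The sorter has to judge each particle separately, and these are about the smallest things it can see. Anything so small has few places to carry label, so a partial reaction that lights up a larger object may leave it indistinguishable from noise.

If I borrow the 30 minutes used for cells, dim new virions could go to waste with the old ones. I might then call a gene absent when I had simply failed to collect its carriers.

My starting point will therefore be six hours without oxygen, in very dilute dye. This can raise brightness and lower background while leaving DNA fit to sequence. Dilution probably limits nonspecific sticking, though the reason for the cleaner background is unknown. I'll bubble all solutions with argon and make each 250 µL reaction with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM azide. The tubes will sit closed and nearly full, in the dark at room temperature. After washing, I'll set the gate on the no-HPG sample, clicked for the same six hours.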